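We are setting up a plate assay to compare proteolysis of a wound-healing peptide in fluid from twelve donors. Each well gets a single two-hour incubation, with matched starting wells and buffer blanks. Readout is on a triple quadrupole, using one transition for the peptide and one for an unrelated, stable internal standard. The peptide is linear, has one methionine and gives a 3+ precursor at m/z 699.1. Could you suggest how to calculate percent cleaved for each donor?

The detail that matters is the methionine in a peptide watched through just one transition. Once it gains oxygen, the first quadrupole rejects that molecule, and it vanishes from your data just as a cleaved one would. Something approaching half the peptide can take this route in two hours, so you need to collect those signals and count them as uncleaved.

Your blanks cannot be trusted to correct this. Each donor's fluid is a different enzyme preparation and may oxidize the peptide to a different extent. Little is established about such differences, so check them by measuring each well.

1. Acquire full scans of starting and incubated samples to find oxidized full-length peptide and digestion products.

2. Add transitions for every oxidized form present. At 3+, each oxygen adds 5.33, putting the first two precursors near 704.4 and 709.8.

3. Choose product ions from each form's own spectrum. Those retaining the oxidized residue shift in mass, whereas those lacking it do not. Widen any scheduled window, because the sulfoxide generally elutes sooner.

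4. Determine each form's response relative to the parent with a deliberately oxidized standard of known concentration. Oxidation can change fragmentation, so equal amounts may give unequal transition areas.

5. Divide each area by its relative response, add all the full-length forms including the parent, and divide by the internal standard area. Call this T.

6. For each donor, calculate percent cleaved = 100 × [1 − T(2 h)/T(start)]. Show the oxidized percentage in another column.

7. Confirm that losses come with digestion products, and otherwise look for adsorption to the plate or further modifications. Where T holds steady and products are absent, verify that the fluid digests a known substrate before describing the peptide as resistant.

These values describe backbone survival. Healing activity needs its own assay, since the oxidized peptide may be weaker.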